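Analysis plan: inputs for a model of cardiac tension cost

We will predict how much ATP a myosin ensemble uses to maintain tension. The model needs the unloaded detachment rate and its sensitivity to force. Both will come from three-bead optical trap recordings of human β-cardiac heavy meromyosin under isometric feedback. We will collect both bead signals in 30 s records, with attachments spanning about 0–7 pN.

These data arise because actin couples the two beads, so their covariance is high until myosin binds and restrains the filament. Anything that moves both beads together can raise it again. Under feedback, rises of a few milliseconds can occur within apparent attachments and be scored as detachments, even by peak-to-peak detection. If myosin remains bound, lifetimes are truncated and baselines are measured under load, which can bias both model inputs.

The effect is known from an incidental observation on one instrument, and its cause is unsettled. Because the following procedure is not a proven improvement, we will retain the unmerged results.

1. We will compute covariance over 10 ms and fit two Gaussians to each record. Events must go from the unbound level to the bound level and back, and will be timed at the threshold that best separates the distributions.
2. For gaps under 20 ms, we will superimpose motor-bead force on clear detachments at similar loads, taking baseline tolerance from neighbouring unbound stretches. Gaps near zero load will be left unmerged, since force cannot classify them.
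3. Where force persists longer than after real detachment, we will merge across gaps under 20 ms that show no return to baseline. We will leave other gaps intact, because merging true rebindings inflates lifetimes.
4. We will discard events under 20 ms only after merging, to preserve fragments of longer attachments.
5. We will average force from 2 ms after attachment to 2 ms before final detachment, and subtract the baseline 4 ms after detachment, having confirmed relaxation by then.
6. We will fit k(F) = k₀ exp(−Fδ/kBT) with and without merging, and report the fraction merged. Here k₀ is the unloaded rate, F the resisting load, δ the distance parameter and kBT the thermal energy.

The model will use single-pass values if short gaps are absent, relax normally or barely alter the fits, and merged values where force holds. If the gaps are too brief to classify, we will report predictions from both.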